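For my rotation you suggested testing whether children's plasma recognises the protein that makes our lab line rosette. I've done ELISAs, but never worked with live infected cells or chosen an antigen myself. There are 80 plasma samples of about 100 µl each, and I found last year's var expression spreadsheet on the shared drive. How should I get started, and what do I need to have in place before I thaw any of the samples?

Start by confirming that the line still rosettes and which var gene it expresses now, and leave the plasma frozen until you have a working assay. The likely antigen is PfEMP1, but parasites switch variants, so last year's spreadsheet only gives you a shortlist. Look for transcripts that are abundant in rosetting cultures and lower, though not necessarily absent, in non-rosetting ones, then check them by qPCR on fresh ring-stage RNA, or by staining if we have a matching antibody. Usually one dominates. If two are abundant, choose by which one's NTS-DBLα domain binds red cells and whose antibodies disrupt rosettes, since a nonbinding variant may occasionally share the cell surface and stain just as well.

Get trained in culture and blood handling, and allow about three weeks to practise synchronising and enriching rosettes. Aim for over 50% rosetting and freeze stocks. Meanwhile, confirm that the ethical approval covers this work and find the samples' ages and clinical details.

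I would begin with an ELISA against that variant's NTS-DBLα domain, the usual rosetting region. Check for existing protein now, because making it could take most of your rotation. Try coating at 1 µg/ml and plasma at 1:200, in duplicate. Then use flow cytometry on live trophozoites to test surface recognition. Incubate with plasma at 1:10 to 1:20 for 30 to 60 minutes, wash, and add fluorescent anti-human IgG and a DNA dye. Disperse rosettes with heparin, checking that your secondary does not detect the nonimmune IgM that many rosetting lines bind. Flow measures antibodies to the whole infected cell surface, so compare with the non-rosetting line, and use competition with the recombinant domain to test specificity. If no protein is available, flow alone is a worthwhile project.

Before thawing, have an immune plasma pool, about ten malaria-naive controls, secondary-only wells and a randomised plate map ready. Use group O red cells to avoid ABO antibodies, and run the whole protocol twice on controls alone.

Finally, thaw each sample once on ice, spin it and make 10 µl aliquots. Duplicate 25 µl stains at 1:10 use only 5 µl per line, leaving plenty for repeats and rosette disruption.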